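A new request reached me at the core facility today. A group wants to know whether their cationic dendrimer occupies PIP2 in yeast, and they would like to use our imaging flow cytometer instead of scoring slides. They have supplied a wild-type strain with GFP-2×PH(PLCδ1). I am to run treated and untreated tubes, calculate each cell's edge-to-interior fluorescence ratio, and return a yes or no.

A quick two-tube run could give a very precise "no" for a dendrimer that works. With PIP2 at its usual level, this probe can stay put, probably by winning the competition for lipid. Collecting thousands of images will not change that.

What I need most is a strain whose labeling is already partly gone. I will request galactose-inducible myristoylated p110α, to convert some PIP2 into PIP3, plus a kinase-dead match. The CAAX form would push nearly everything below my gate before I added any dendrimer.

That makes four tubes: two strains, each with and without compound, grown in raffinose and given five hours in 2% galactose. My pilot has to show intermediate labeling with active enzyme alone, or I will change the induction. It will also set my sample size. Exceeding 100 cells per tube is easy, but I still need at least three independent experiments.

I will fix one gate for edge-labeled cells, check it by eye, and take untreated minus treated percentages within each strain. A larger difference with active kinase is what sequestration would produce. Bright patches get their own category, since they may reflect general membrane rearrangement.

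I also want evidence that does not involve GFP. The group should spot dilutions on glucose and galactose at a tolerated dose, pairing soluble p110α, which does no harm alone, with kinase-dead, and overexpressed PLC1 with empty vector. The enzymes should heighten sensitivity to dendrimer without doing so for Congo red. Sugar can affect toxicity, so only strains on matching medium get compared. A weaker Ypk1 T662 phosphorylation response to two hours of 2 µM myriocin would help indirectly.

Neomycin is the only precedent, so I will include it as a reference and check that neither strain carries kanMX. Without a total PIP2 measurement, my report can go no further than "less available PIP2."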